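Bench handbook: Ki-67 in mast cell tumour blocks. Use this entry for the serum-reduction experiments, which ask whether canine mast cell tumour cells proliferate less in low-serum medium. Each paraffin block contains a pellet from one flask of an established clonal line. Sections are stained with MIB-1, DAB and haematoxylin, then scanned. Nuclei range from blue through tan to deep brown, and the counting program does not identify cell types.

A hasty score that dismissed the tan nuclei would understate the proliferating fraction. Pale staining is suspect in inflamed tumour tissue, where eosinophils and neutrophils can colour nonspecifically and inflate an automated count. These pellets come from a clonal line and contain no infiltrating granulocytes or reactive stroma, so the usual percentage of positive nuclei is appropriate.

1. Fix and process all pellets alike, and stain the conditions together. Differences in handling can otherwise resemble an effect of the medium.

2. Include a known positive section and a section without primary antibody. The first shows that staining worked, and the second reveals background from the detection reagents.

3. Scan with constant settings and outline the intact pellet. Leave out folds, debris and damaged edges, because nuclei cannot be measured reliably there.

4. Detect nuclei and measure mean DAB in their centres. This limits signal from the edges and surrounding background.

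5. Set one positivity threshold above background and apply it to the whole run. Accept light and dark nuclear staining alike, since the amount of Ki-67 varies among cycling cells.

6. Review the overlay and count a few fields by eye in each condition. Tightly packed nuclei may be merged, and lightly counterstained ones may be missed.

7. Calculate the index as 100 × positive nuclei / total nuclei. Use the cell count as the denominator because a count per mm² would depend on how tightly the pellet packed.

8. Compare media using independent cultures as replicates, and record the threshold with the results. Extra sections from the same block improve that flask's estimate but do not add biological replicates.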